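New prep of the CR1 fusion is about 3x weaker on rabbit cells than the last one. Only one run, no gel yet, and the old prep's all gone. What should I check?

Repeat it before blaming the prep, since serum and rabbit cell variation can shift an IC50 threefold. Check in this order:

- Rerun a full titration with fresh dilutions, the previous serum lot and percentage, and Mg-EGTA. Aim for 70 to 90 percent uninhibited lysis. Include any inhibitor with a known IC50; if that shifts too, it's the assay.
- Remeasure A280 after spinning, checking the extinction coefficient and whether molarity was per molecule or per CR1 arm.
- Run reducing and nonreducing gels for clipping or contaminants, and repurify if needed. If the fusion has two CR1 arms, losing one can cost well over twofold on rabbit cells, probably through lost avidity for C3b, while classical pathway potency falls much less.
- Use SEC to find aggregates, then retest the monomer. The old prep could also have been artificially potent from aggregates.

If it stays weak, verify the plasmid and remake it, harvesting earlier and neutralizing any acid elution immediately. Freeze reference aliquots this time.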